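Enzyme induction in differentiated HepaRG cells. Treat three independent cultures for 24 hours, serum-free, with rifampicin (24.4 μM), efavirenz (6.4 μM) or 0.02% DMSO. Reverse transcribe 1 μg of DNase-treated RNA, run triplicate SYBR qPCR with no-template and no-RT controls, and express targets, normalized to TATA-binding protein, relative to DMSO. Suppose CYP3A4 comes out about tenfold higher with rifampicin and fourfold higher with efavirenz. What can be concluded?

Since every fold change is a ratio to TATA-binding protein (TBP), the first thing to weigh is whether the drugs move TBP itself. To manufacture your results, TBP would have to fall about tenfold with rifampicin and fourfold with efavirenz, which means Ct shifts of roughly 3.3 and 2 cycles. That is implausible for a general transcription factor that isn't a recognised target of PXR or CAR, the receptors these drugs activate. A drift of a few tenths of a cycle would alter the estimates by roughly 20 to 30% and leave the conclusion intact. Because you reverse transcribe a fixed amount of RNA, your raw TBP Ct values will already show any large shift.

Toxicity could also distort the comparison, particularly as efavirenz is more available without serum to bind it. However, substantial injury to liver cells generally needs tens of micromolar, so 6.4 μM for 24 hours is unlikely to matter much. Stress also tends to suppress CYP3A4, so it would be a poor explanation for an increase. Differentiated HepaRG cells retain both receptors, and the low DMSO concentration leaves room for induction above baseline.

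You can conclude that both drugs induce CYP3A4 mRNA under these conditions, by about tenfold for rifampicin and fourfold for efavirenz. Rifampicin behaves as expected for a strong PXR agonist, and the smaller efavirenz response fits its known activation of CAR and PXR, although this experiment doesn't identify the receptor. Rifampicin gives the larger response at the concentrations tested. Ranking potency or maximal effect would need concentration-response curves, and a claim about increased metabolism would need an activity measurement such as midazolam hydroxylation.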